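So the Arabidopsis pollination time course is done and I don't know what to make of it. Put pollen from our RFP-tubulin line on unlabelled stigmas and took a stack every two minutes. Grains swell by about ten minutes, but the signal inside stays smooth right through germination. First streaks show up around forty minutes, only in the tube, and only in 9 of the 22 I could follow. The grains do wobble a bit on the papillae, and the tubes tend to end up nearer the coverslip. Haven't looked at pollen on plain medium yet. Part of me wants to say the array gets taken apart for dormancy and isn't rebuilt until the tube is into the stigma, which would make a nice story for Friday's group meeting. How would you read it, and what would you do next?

My best bet is that the grains contain microtubules your reporter isn't showing. Tagged tubulin often stays diffuse in Arabidopsis grains even when it labels tubes, though this varies between labs, so check your line by staining. Wobble, depth and the pollen wall also reduce contrast in grains. Growing tubes normally contain microtubules, so seeing them in only 9 of 22 also suggests a detection limit. Disassembly during dormancy remains possible, but these data can't date any rebuilding.

I'd work through it in this order:

1. Image pollen on plain medium before Friday. Use 10% sucrose, 0.01% boric acid, 5 mM calcium chloride, 5 mM potassium chloride and 1 mM magnesium sulphate, pH 7.5, with 1.5% low-melting agarose, at 22 °C. Put grains against the coverslip and try your original settings, then short, single-plane exposures just beneath the wall and around the nuclei with your best immersion objective. Filaments before germination would show that assembly doesn't need a stigma.

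2. If grains stay smooth, fix dry, hydrated and germinating pollen for anti-tubulin staining, with tubes as a positive control. Their absence in well-permeabilised grains, followed by reproducible appearance, would suggest microtubules do rebuild late. Filaments in hydrated grains would mean the reporter is missing them. In that case, switch to a moderately expressed LAT52::mCherry-MBD line (the MAP4 microtubule-binding domain), which can label both grains and tubes, and check it against staining for bundling.

3. Go back to the 22 tubes and compare depth, movement and brightness with streak visibility. If streaks appear as tubes approach the coverslip, whatever their age, optics likely explains the variation among tubes. Inspect single slices, since projections can bury faint filaments.

4. Once you can see filaments in grains, repeat on stigmas held in agarose, choosing grains near the glass. Image some only once, at twenty or thirty minutes, to check whether repeated stacks were bleaching or damaging them.

For Friday, show the time course and say, "We detect filaments in 9 of 22 tubes from about forty minutes, and are testing whether that reflects assembly, the reporter or optics." A plot of streak detection against depth would make a useful next slide.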